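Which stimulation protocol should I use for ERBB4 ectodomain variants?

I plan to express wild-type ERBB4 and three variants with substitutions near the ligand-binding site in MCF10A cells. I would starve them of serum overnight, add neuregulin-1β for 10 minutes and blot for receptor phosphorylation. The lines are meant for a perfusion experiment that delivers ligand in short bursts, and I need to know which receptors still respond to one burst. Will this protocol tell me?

The bands on such a blot come from two treatments in sequence. A night without serum lowers background signalling. Neuregulin then binds ERBB4, the receptors pair up, and their tyrosines become phosphorylated within minutes. The gap between a treated lane and its untreated partner therefore shows how that receptor responds to a short exposure.

This protocol causes trouble when people use it to rule out a gain of function. In MCF10A cells, activating variants such as S303F look like wild type after the pulse, yet exceed it after eight days without EGF in medium containing serum. Someone sorting variants into activating and non-activating groups would have to call a match undetermined and do the longer culture.

You are asking whether each receptor responds to a burst of ligand, which is exactly what the short protocol measures. Go ahead as planned.

1. Plate wild type, the three variants and an empty-vector control at equal density, using early, matched passages.
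2. Starve the cells overnight, with two dishes for each line.
3. Give one dish neuregulin-1β for 10 minutes, at the concentration you will perfuse, and give the other vehicle.
4. Lyse on ice with phosphatase and protease inhibitors.
5. Probe for phospho-ERBB4, total ERBB4 and a loading control.
6. Divide phospho by total signal for each ERBB4 line, compare treated with untreated cells, and repeat with independent cultures.

Wild type shows that the ligand and antibodies work, while the total ERBB4 band stops you from mistaking an absent receptor for an unresponsive one. A variant that rises just as much as wild type has answered your question with a yes. Take every line with a reproducible ligand-induced rise into the perfusion experiment.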